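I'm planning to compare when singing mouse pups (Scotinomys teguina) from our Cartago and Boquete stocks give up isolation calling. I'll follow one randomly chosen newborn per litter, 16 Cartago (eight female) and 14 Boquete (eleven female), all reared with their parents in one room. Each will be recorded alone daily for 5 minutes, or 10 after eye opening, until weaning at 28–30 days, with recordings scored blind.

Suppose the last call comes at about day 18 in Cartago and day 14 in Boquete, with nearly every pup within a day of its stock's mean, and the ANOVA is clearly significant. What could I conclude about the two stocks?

Let's start with the sex ratios, since Cartago is 50% female and Boquete about 79%. If females stop calling earlier, that would pull the Boquete mean down. But the samples differ by only about 29 percentage points, so to produce a four-day gap we would need females to stop about 14 days before males. We would then see two widely separated clusters within each stock. Instead, nearly every pup lies within a day of its stock's mean, including the evenly split Cartago group. Even a two-day sex difference would explain only about 0.6 days.

Next we might wonder about the longer sessions after eye opening, which give us more chance of catching a rare call. If the stocks open their eyes at different ages, detection could briefly differ. To create four days, though, we would have to miss calls repeatedly in nearly every Boquete pup, including in the later ten-minute sessions. Such chance misses should scatter the last-call dates, and ours are tight. Recording until weaning also takes us well beyond both endpoints.

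So we can conclude that, under these shared conditions, Boquete pups give up isolation calling about four days earlier than Cartago pups, and the sex imbalance doesn't explain it. With one pup per litter, we aren't counting littermates as independent evidence. The common room makes an inherited difference plausible, although pups stayed with their own parents, so we would need cross-fostering or crosses to separate genetic from parental effects.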